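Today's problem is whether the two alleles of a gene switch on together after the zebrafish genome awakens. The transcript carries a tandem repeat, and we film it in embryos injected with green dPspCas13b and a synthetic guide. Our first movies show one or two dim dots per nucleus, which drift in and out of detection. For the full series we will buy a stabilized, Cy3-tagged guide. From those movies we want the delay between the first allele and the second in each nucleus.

Think about what a delay means here. You record an allele as on when its dot clears the background, so poor labeling looks like late or absent transcription. Your answer therefore depends on the guide order.

Habit says to protect both ends and hang the dye anywhere. But this protein holds its guide by the direct repeat, at the 3′ end. Put Cy3 there and you may have red embryos with no dots to time. Disturbed folding or recognition is the likely reason, though it is unproven and the evidence is narrow.

So put Cy3 on the 5′ spacer end, where it tends to sharpen the dots, add 2′-O-methyl phosphorothioate to the first three nucleotides if you wish, and keep the repeat native. With RfxCas13d, the spacer end would be 3′ instead.

Before timing anything, check contrast against unmodified and non-targeting guides, and verify the dots by single-molecule FISH. Then track them in the green channel, ignoring nucleolar clumps, and subtract the first onset time from the second in each nucleus.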